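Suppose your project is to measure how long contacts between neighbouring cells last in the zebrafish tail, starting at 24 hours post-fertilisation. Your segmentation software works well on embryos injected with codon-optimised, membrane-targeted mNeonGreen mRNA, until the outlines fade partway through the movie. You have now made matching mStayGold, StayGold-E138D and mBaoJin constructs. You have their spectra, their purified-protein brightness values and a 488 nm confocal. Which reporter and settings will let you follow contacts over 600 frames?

Your contact lifetimes depend on the software finding every boundary, so begin with the signal in frame one. The purified-protein values suggest that you can lower the power. Do that, and faint boundaries may drop out and be scored as broken contacts.

Those values can overpredict embryo signal roughly 1.5- to 3-fold, and even a prudent discount can leave you with half the power you need. Folding, maturation and persistence all affect signal, although the cause of this shortfall is unsettled.

Remember each protein separately. mStayGold is about as bright as mNeonGreen here, so keep your power. E138D is about half as bright, so double it. mBaoJin is also dimmer and needs a measured increase. All three bleach more slowly, and E138D should outlast mNeonGreen even at doubled power. For your movie, mStayGold is the first choice.

These starting values come from a single confocal system, and the bleaching evidence is thinner than the brightness evidence, so calibrate.

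First, keep the tag and codon optimisation identical across constructs, including mNeonGreen.

Second, inject about 40 pg of each mRNA at the one-cell stage with 40 pg of equally tagged mScarlet3 mRNA. Red controls for how much each embryo received.

Third, image about 20 embryos per construct, three fields apiece, without changing settings.

Fourth, subtract each channel's laser-off background, divide mean green by mean red, and average within embryos. Compare constructs with Kruskal–Wallis and Dunn's tests.

Fifth, divide the candidate's mean ratio by mNeonGreen's to get B, taking B = 1 if they are indistinguishable. Below saturation, new power equals old power divided by B.

Sixth, confirm that raw signal and segmentation quality are restored.

Finally, record several hundred frames in triplicate at several powers, normalise to starting intensity, and compare fading at matched initial signal, since equal power flatters a dim protein. Note the power after the objective and the scanned area, because quartering the area quadruples average irradiance. Now you can start timing contacts.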